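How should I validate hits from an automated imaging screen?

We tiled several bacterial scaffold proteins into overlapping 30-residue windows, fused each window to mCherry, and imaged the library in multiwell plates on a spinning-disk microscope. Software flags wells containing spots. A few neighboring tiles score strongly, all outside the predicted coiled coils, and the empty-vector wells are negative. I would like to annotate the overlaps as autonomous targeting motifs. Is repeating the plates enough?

Repeating the plates would reproduce any help your tiles get from their shared tag. Tiling separates binding sites from their oligomerization domains, and mCherry, though nominally monomeric, may associate enough to pair them again. Empty-vector wells stay negative because the tag has no targeting site of its own.

Reclone each hit with three superfolder GFPs, leaving the linker and orientation unchanged: a monomeric V206K version and two dimerizing derivatives, K206A and N149Y. Add wells for each unfused tag and for the parent proteins carrying monomeric GFP. Check fusion integrity by blotting and compare similar protein levels, since higher concentrations favor association. Have the software divide spot-containing cells by all fluorescent cells, sampling about 100 cells in each of three cultures.

Annotate hits that survive on monomeric GFP as needing no added dimerizer. Label those recovered only by the two dimerizing GFPs as sufficient when dimerized, provided the unfused tags are diffuse. Mark hits seen only with mCherry as tag-dependent, with the cause unknown.

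Nobody knows how often mCherry misleads this way, so classify each hit individually.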